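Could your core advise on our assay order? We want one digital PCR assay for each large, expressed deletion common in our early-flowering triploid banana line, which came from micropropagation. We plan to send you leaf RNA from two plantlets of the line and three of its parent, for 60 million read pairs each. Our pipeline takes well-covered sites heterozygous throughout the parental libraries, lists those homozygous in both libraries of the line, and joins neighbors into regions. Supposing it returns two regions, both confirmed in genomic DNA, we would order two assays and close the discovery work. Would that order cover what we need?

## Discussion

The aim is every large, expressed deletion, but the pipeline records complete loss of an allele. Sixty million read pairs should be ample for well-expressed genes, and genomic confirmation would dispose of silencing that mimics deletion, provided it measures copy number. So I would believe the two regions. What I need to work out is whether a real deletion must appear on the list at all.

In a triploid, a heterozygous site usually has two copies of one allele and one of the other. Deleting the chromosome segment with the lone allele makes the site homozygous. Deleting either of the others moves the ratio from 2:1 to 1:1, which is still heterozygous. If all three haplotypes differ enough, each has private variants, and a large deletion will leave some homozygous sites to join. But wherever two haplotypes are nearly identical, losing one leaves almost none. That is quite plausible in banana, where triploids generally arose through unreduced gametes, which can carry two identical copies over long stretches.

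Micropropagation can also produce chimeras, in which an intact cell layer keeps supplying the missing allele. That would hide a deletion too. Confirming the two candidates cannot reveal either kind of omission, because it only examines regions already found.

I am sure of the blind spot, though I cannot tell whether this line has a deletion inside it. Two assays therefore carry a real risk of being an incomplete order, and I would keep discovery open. Would a better measurement be enough if I still required both plantlets to agree? Only if the line were uniform, which nobody has shown. Micropropagated plantlets can inherit different deletions or different mixtures of cells. If either of yours lacks a deletion, or has enough intact cells in its leaf, that region disappears even when most of the line carries it. Seeing it in one plant out of two cannot tell us whether it is rare or common.

So keep the agreement rule for point markers, but find large deletions by comparing each library separately with the parent. Let neighboring genes supply the corroboration, counting partial allele losses and shifts toward 1:1, and retain regions found in just one plantlet.

Then genotype a couple of sites per candidate in genomic DNA from a few dozen plants, using roots as well as leaves, alongside the parent. Order one digital PCR assay for each region that proves common in that survey, which may be more than two.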